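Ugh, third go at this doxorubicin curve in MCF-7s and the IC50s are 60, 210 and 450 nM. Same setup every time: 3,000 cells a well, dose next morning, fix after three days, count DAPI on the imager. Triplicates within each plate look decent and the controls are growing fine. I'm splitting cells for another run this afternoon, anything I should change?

I'd change how you handle the doxorubicin and standardize the cells going in. Tight triplicates with a sevenfold spread between runs point to something shared by each whole plate.

- Drug preparation is my first suspect, especially if 60, 210 and 450 is the order you got them in. Doxorubicin can degrade in light or medium, stick to plastic when dilute, and precipitate from concentrated PBS solutions. Make a fresh 10 mM stock in DMSO, freeze single-use aliquots in the dark, and dilute just before dosing.
- Growth rate comes next, because healthy-looking controls can double twice in one run and three times in another, shifting the IC50. Today, use a flask at 60 to 80% confluence, break up clumps and count twice. Stick to one serum lot and a narrow passage range. Seed an extra plate to fix at dosing, so you can calculate doublings and GR50, which corrects for growth rate.
- The fits may be exaggerating the spread. Before dosing tomorrow, overlay the three curves, each normalized to its own vehicle. If the points overlap, refit them all with the top fixed at 100% and the same IC50 definition. Use ten threefold dilutions down from 10 µM to cover both plateaus, with DMSO matched at 0.1%.

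The most useful test is to run old and fresh stock side by side on this plate, so seed enough wells for both. If the old stock is clearly weaker, you have your likely culprit. If they agree, compare raw vehicle counts from the previous runs, since large differences would point to seeding or growth. Fill the outer wells with PBS and keep both the attachment time and the 72 h exposure consistent.

If it still wanders, check the nuclear masks in crowded controls, where MCF-7 clumps are easily undercounted, then test for mycoplasma and thaw an early vial. Agreement within about twofold across three runs is a realistic target.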